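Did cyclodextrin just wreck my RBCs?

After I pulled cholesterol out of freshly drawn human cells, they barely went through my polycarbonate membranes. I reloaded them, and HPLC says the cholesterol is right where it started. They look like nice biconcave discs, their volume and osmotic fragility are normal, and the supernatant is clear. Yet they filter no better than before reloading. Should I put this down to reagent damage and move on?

You haven't shown damage yet. Reloading can normalize everything you listed without rebuilding the cholesterol-rich patches around the cell's curved edge, and HPLC cannot see that.

Repeat with untreated and depleted controls, label the cells alive with mCherry-D4, and take confocal images under identical conditions. Compare patches per face and edge patches divided by all patches. Both must return to untreated levels before you call the reloading complete. If they don't, report "content restored, rim domains not restored". Don't claim that this caused the poor filtration, though, because that remains unproven.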